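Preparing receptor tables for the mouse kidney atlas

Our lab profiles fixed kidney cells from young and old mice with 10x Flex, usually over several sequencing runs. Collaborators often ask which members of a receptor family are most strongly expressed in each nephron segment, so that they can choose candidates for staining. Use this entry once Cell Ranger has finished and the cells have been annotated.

Do not rank receptors from gene totals alone. Most totals combine about three probe pairs whose yields can differ more than a hundredfold. A receptor carried by one probe could appear about threefold lower than an equally abundant receptor with three good ones.

1. Open the raw probe-by-barcode matrix and keep only called cells. This is essential, because the gene matrix conceals which probes contributed.
2. Calculate every probe's mean, counting zeros and pooling both ages. Pooling stops the selection from favoring one group.
3. Compute r = probe mean / highest probe mean for the same gene. Read these values for every requested receptor, since even abundant genes often rest on one or two probes. For a plot of contributions, divide by the sum of the gene's probe means instead.
4. Remove probes with r below 0.2. The cutoff is a rule of thumb, so view the distribution and repeat with 0.1 and 0.3. Flag barely detected genes, whose ratios are unreliable.
5. Count the survivors and fix one list for all runs, because separate lists can create batch effects. Roughly two probes in three may remain, but that guide rests on little evidence and is not a target.
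6. Confirm that each key receptor's strongest probe marks the expected segments, since a strong signal can be off-target. Check rejected probes in rare cells, such as the macula densa, where useful signal could be lost in the overall mean.
7. For each cell, calculate gene value = sum of retained probe counts / number of retained probes, and then normalize. Dividing by all designed probes would leave the bias in place.
8. Compare the table with one built from default sums, and report disagreements. The adjustment has no demonstrated gain in accuracy and does not give absolute abundance.

For one receptor in old versus young mice, sums are usually adequate because constant probe efficiency largely cancels. Also keep sums for models that require integers.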